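A result can look steady merely because every check was made under the same conditions. Take a test of whether people respond faster to whole shapes or to details, when told which to attend to. Split one sitting in half, and the scores agree well. Bring people back next week, and agreement drops, probably because their state on the day influenced the entire sitting. The internal check never sampled another day.

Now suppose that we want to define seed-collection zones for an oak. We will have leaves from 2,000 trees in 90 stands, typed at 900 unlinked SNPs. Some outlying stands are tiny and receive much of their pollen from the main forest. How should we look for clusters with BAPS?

Rerunning under one maximum cluster number, K, would be our single sitting, with any error from that choice common to all runs. BAPS uses this maximum to limit how finely it first divides the sample. With large microsatellite datasets, modest values can repeatedly lose small, faintly distinct groups. For SNPs that is a suspicion, but it could cost our outliers their own zones.

Unlike the psychologist, we can score which answer is better. Cluster whole stands first and write down the best log marginal likelihood. Then cluster trees, using identical data and model. A lower score means the search failed, however repeatably. Push the maximum into the hundreds until the trees score at least as well as the stands and further increases bring nothing.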